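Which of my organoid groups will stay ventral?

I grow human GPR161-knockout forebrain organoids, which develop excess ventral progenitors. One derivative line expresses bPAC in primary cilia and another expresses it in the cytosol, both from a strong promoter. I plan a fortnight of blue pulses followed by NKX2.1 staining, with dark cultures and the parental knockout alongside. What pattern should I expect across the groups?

Best answer: Expect both illuminated bPAC lines to lose ventral progenitors, and the parental knockout to keep the most. It is tempting to assume that only ciliary cAMP inhibits Hedgehog, as zebrafish and cell culture work suggests. In these organoids, however, prolonged cAMP elevation suppresses ventralisation whether it comes from ciliary bPAC, cytosolic bPAC or forskolin. Count your lit cytosolic group as a dorsalising treatment unless you demonstrate compartment specificity at that dose and duration. The evidence is limited and potency may differ, so measure each line's dark-minus-light drop in NKX2.1-positive fraction.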